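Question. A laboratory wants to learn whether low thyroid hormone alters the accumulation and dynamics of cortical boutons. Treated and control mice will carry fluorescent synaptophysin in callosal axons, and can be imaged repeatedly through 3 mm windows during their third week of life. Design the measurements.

Model answer. Change must be inferred from repeat visits. If every discrepancy between visits counts, occasional misidentifications among many unchanged objects pile up as false events. Animal surveys overstate turnover in this way when a call from beyond the boundary makes an empty plot seem briefly occupied.

Here, an existing punctum at a different spot would be recorded as one bouton eliminated and another formed. Turnover would be inflated, and a treatment that prolonged youthful mobility would appear to destabilise synapses.

Since immature puncta shift, split and merge within minutes, they should not be matched across days, even after excluding small ones. Measure accumulation as net density change in the same volume each day. Measure dynamics in both groups from stacks taken every 30 seconds for up to 30 minutes, reporting movement separately for small and large puncta.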